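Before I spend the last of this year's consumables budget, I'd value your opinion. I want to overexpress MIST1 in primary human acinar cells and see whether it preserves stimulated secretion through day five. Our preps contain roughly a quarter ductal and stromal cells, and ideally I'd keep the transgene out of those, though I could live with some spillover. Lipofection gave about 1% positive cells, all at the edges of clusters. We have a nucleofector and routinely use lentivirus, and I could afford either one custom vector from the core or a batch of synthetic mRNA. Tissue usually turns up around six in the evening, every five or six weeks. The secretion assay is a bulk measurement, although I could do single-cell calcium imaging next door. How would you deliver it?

I'd buy an adenovirus, a standard Ad5 with CMV driving human MIST1 (BHLHA15) and IRES-mCherry. It transduces acinar cells well, expresses within a day at 37°C and lasts beyond day five. I'd accept the spillover, because acinar promoters such as elastase fade as the cells dedifferentiate, and ductal and stromal cells contribute essentially no amylase. Ask the core for a stock mCherry control and infectious titres for both, and order soon, since production may take longer than your gap between preps.

On the evening, gently pipette the tissue into small clusters and infect in a small volume of cold, serum-free medium with 0.1 mg/ml soybean trypsin inhibitor. Top up after one to two hours and leave in low-attachment plates overnight at 4°C. In the morning, wash and move to complete medium at 37°C. Cold holds acinar cells in their differentiated state while still allowing adenoviral transduction, though MIST1 is only made after rewarming. The benefit is uncertain with CMV and a secretion readout, so compare with overnight infection at 37°C on the first prep. Try 10, 30 and 100 infectious units per cell, ideally with the control virus while you wait, and take the lowest dose that reaches most cells. Keep single-use aliquots at minus 80.

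Compare MIST1, control virus and uninfected cells on days one, three and five, since adenovirus itself can affect secretion. Give all three the same cold exposure and count days from rewarming. Measure amylase release over 30 minutes, basally and with about 1, 10 and 100 µM carbachol, which is more dependable than CCK in human cells. Report both total content and percentage released, so you can distinguish larger stores from better secretion. Stain some clusters for MIST1 and amylase, and aim for at least three donors.

If only the outer cells turn red, make the clusters smaller before raising the dose. Should coverage stay below roughly a third, the bulk assay may miss an effect. Calcium imaging of red cells is then a useful fallback, though it reports signalling rather than secretion.

I'd choose mRNA only for a brief pulse, and it would probably hit the same penetration problem as your lipofection. Nucleofection needs dissociation that damages the function you're measuring. Lentivirus is better for cultures lasting weeks, but here much of the decline would precede expression.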